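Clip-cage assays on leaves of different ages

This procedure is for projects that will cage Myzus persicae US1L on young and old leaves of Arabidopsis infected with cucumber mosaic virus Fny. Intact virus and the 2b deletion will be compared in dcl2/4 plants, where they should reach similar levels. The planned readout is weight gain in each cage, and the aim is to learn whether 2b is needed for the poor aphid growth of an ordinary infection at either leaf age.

Weight gain cannot settle this question. Both viruses stunt aphids on dcl2/4, yet only the deletion virus reproduces the deterrence of ordinary infection, in which aphids take less sap and later recover. With intact virus in the mutant, feeding is undiminished and recovery fails, pointing to possible toxicity.

1. Raise Col-0 and dcl2/4 in one batch, with mock, intact and deletion treatments in each. Separate batches could contribute to an apparent host difference.

2. Verify titers at both leaf ages, because the comparison relies on similar virus levels in the mutant.

3. Weigh at least 24 one-day-old nymphs per treatment and leaf age, cage them for five days, and reweigh them. Calculate relative growth rate as (ln final weight − ln initial weight)/days to establish the net effect.

4. Move every group, including mocks, to healthy Col-0 and measure growth again. Compare each with transferred mocks from its original genotype, so that the move itself is controlled for.

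5. Examine recovery from intact virus first. If it differs between hosts, intact virus in the mutant does not represent ordinary infection. A match still needs support from feeding data.

6. Record electrical penetration graphs for 12 hours from about 15 adults per treatment and leaf age. Compare phloem ingestion time with mocks over the whole recording and within each half, since differences can appear late. Do this even when recovery is clear, because aphids on plants expressing only 2b grow poorly and recover without feeding any less.

7. Use intact virus in Col-0 as the reference at each leaf age, because that is the infection you want to explain. Where the deletion virus reproduces its reduced ingestion and subsequent recovery, conclude that 2b is unnecessary to trigger deterrence in that host.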